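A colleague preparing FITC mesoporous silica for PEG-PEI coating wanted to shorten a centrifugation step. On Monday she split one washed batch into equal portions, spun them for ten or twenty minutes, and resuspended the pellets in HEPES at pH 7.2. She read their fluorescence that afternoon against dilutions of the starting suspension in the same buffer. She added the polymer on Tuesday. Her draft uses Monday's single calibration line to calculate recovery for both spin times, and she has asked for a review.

Her calculation is sound. A shared calibration fails when some particles carry PEG-PEI and others do not, because the coating can greatly reduce fluorescein emission per milligram of silica. Here, every reading was taken the day before any polymer was added. Samples and standards were the same uncoated material in the same buffer, so their fluorescence can be compared directly.

She can finish the recovery calculation in the usual way.

1. She should confirm from her records that the pellets were fully dispersed and that all wells had the same volume and gain setting. Clumps would make the sampled portion unrepresentative.
2. She should subtract the HEPES blank from the standards and fit signal against silica concentration, checking that the samples fall within the linear range.
3. Each sample's concentration is then (signal − blank)/slope, multiplied by any dilution factor. The same slope serves both spin times.
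4. Multiplying concentration by resuspension volume gives the recovered mass. Dividing that by the mass originally placed in the tube, and multiplying by 100, gives percentage recovery.
5. She should compare the recoveries alongside the spread among replicate tubes. If the shorter spin loses no more material than she can afford, she can adopt it for this step.

There is no reason to dissolve these samples in alkali or to build a separate curve for each spin time. A weaker signal from a resuspended pellet can be read in the ordinary way, as less material recovered. The draft should state that the values describe recovery before coating, and it can then be approved with its calibration unchanged.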